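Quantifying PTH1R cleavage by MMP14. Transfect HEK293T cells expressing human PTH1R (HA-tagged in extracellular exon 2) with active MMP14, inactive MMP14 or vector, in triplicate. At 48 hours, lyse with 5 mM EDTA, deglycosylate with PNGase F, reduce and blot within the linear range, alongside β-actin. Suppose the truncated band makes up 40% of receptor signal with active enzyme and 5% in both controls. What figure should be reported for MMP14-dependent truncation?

Cleavage in the extracellular domain of PTH1R releases a piece that can remain attached through disulfide bonds. Reduction separates the pieces, and PNGase F collapses the glycoforms, so intact and truncated receptor run as distinct bands. EDTA inhibits the zinc-dependent protease at lysis, which means that the pattern reflects cutting in the cells. Within the linear range, truncated signal divided by truncated plus intact signal gives the fraction of receptor present in the shortened form. Both bands come from one lane, so loading cancels, and β-actin is needed only to compare total receptor between lanes.

Could the HA tag itself have supplied the cleavage site? It would have to offer MMP14 a good substrate sequence or open up a region that is normally protected. The tag, YPYDVPDYA, is acidic and lacks the typical MMP motif of a proline three residues before a bond followed by a residue such as leucine. Exon 2 also encodes a flexible, exposed loop that tolerates tags without loss of receptor function, so there is little folded structure there for a tag to disrupt. An artificial site is therefore unlikely, and it gives no reason to adjust the figure.

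The vector control sets background truncation at 5%. Inactive MMP14 gives the same value, so the increase requires catalytic activity and does not come simply from expressing another membrane protein. Subtracting that background from 40% leaves 35 percentage points.

Report that active MMP14 raised the truncated fraction of HA-tagged PTH1R from 5% to 40% at 48 hours, giving **MMP14-dependent truncation of 35% of total receptor signal**. Calculate the fraction separately for each transfection, and give the difference between group means with a confidence interval from the triplicates.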